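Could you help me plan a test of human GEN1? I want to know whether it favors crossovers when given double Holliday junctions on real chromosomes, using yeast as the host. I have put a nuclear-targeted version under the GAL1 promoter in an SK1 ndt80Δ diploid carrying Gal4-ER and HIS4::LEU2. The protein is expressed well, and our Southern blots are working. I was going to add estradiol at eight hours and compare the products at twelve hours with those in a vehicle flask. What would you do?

I would stop new breaks before inducing GEN1. Your arrested cells keep breaking their DNA, creating young intermediates that normally yield noncrossovers. GEN1 may cut these too, displacing noncrossovers that still form in the vehicle flask. Your comparison could then make even unbiased cleavage look almost entirely crossover-directed. That mechanism is inferred, but you can test the effect by comparing cultures with and without continuing breaks.

1. Introduce REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so that rapamycin pulls an essential break protein out of the nucleus. Do not lower the background by removing Sgs1, which is needed for efficient formation of normal crossover-designated junctions.
2. Stain for Zip1. When 80–85% of cells are fully synapsed, usually at seven hours, split the culture and add 1 µg/mL rapamycin or vehicle.
3. Allow about an hour for breaks to fade. Pilot this carefully, since it matters most. Junctions, crossovers and noncrossovers should all level off with rapamycin, while noncrossovers keep climbing without it. If there is no plateau, check depletion and induce later.
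4. At about eight hours, sample both flasks, split each again, and add 4 µM β-estradiol or vehicle. Keep sampling until twelve hours.
5. Measure junctions in psoralen-crosslinked DNA cut with XhoI. On two-dimensional gels, confirm that most are interhomolog double junctions and that they vanish as products appear.
6. Quantify crossovers (CO) and noncrossovers (NCO) as percentages of lane signal after digestion with XhoI and NgoMIV.
7. For the flask given both drugs, calculate (final CO − CO at induction) / (final NCO − NCO at induction). About one means unbiased resolution, and clearly more means crossover bias.
8. As references, induce Cdc5 to comparable levels in mus81Δ and mlh3Δ strains. Expect crossover bias and roughly 1:1, respectively.

Duplicate cultures at one hotspot can reveal a strong bias but not a subtle one. The answer will describe GEN1 acting on accumulated yeast junctions, and will not establish its role in human meiosis.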